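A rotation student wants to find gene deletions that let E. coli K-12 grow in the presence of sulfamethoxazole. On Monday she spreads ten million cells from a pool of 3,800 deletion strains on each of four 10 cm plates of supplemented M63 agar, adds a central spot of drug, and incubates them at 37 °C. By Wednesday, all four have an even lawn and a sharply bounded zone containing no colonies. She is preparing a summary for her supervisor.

Question 1. Most people would first report that no deletion confers resistance. Is that justified?

Answer. No, Wednesday's result is inconclusive. The lawn develops where drug is scarce, but sulfonamide-resistant cells within the zone can remain partly inhibited and need about a week to become visible. The 48 hours that generally serves for other antibiotic classes is too short here. Four matching plates simply repeat the same timing error, and checking growth without drug would not help, because these mutants can grow normally there.

Question 2. Did she plate enough cells, and how should she run the screen?

Answer. Expected cells per strain under selection equal (cells plated / number of strains) × (selective band area / plate area). The band just inside the zone edge covers roughly 200 mm² of a plate of about 7,850 mm². This gives (10,000,000 / 3,800) × (200 / 7,850), or about 67 cells per strain. Coverage is ample, but it cannot substitute for time.

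She should keep her plates incubating and start a fresh set alongside parent-only plates, which expose spontaneous mutants and fading inhibition. She should protect them from drying, photograph at 48 hours, and score library and controls on day seven. That endpoint rests on one species and medium, and the minimum wait is unknown. Daily photographs would show her when the excess over controls levels off.

Question 3. How does she get from the day-seven plates to a conclusion?

Answer. She sequences up to about 48 colonies per plate and calls a gene only when at least two separate colonies carry its deletion. She then mixes each candidate 1:500 with the parent, repeats the assay for the full seven days, and tests four colonies from inside the zone. Recovering the mutant three or four times is strong confirmation. If the zones are still empty after a week, she reports that no resistance was detected under these conditions. Very small effects, essential genes and deletions that disrupt neighbouring genes can still be missed.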